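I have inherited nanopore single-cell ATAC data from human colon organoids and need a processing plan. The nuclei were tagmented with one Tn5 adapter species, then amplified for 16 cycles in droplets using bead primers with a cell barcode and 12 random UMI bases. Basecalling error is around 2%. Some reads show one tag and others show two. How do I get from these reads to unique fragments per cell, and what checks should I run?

Build the pipeline on the expectation that most two-tag reads have the same UMI at both ends. Treating the ends as independent predicts one match in 17 million and makes good reads look suspect. With one adapter species, however, a strand's ends can pair, and its untagged 3′ end probably extends across its own 5′ tag. This leaves the insert unduplicated, and you should expect matches to dominate even after 16 cycles.

1. Extract the terminal tags and reverse-complement one of them.
2. Use each cell barcode to help correct its partner. Put pairs that cannot be reconciled aside as possible chimeras.
3. Make a histogram of within-read UMI edit distances. Look for a tall peak at zero, an error shoulder, and a low hump around 7–8.
4. Shuffle UMIs among each cell's reads, and choose a threshold in the valley that admits few shuffled pairs. Tolerance matters because true copies agree perfectly with probability about (1−e)^(2L), or 62% for your error rate e and length L.
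5. Retain matched, unmatched and single-tag reads. Dropping the matched class would sacrifice around half your data. Correct UMIs against each other only in that class, since unmatched ends reflect a second primer.
6. Collapse duplicates by cell barcode and insertion coordinates. Repeated priming can give one fragment several UMIs, so count UMIs within duplicate groups before trusting them as molecule labels.
7. Confirm that matching far exceeds the shuffled background and that the hump resembles that background. Matched reads should have varied UMIs and align once. An insert followed by its reverse complement is a separate artifact. If matches are scarce, inspect orientation and extraction first.

About 80% matching among two-tag reads is a reasonable starting guess. It derives from a single platform, and the mechanism is inferred from read structure. Primer concentration, fragment length and cycling may shift it, so report your own value.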